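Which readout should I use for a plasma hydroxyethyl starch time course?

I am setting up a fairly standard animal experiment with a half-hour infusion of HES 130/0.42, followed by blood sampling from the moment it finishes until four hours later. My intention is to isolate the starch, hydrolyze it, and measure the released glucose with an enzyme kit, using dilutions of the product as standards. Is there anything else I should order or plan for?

Add an o-toluidine assay and report its result for every sample, peak included. Your kit sees only glucose without hydroxyethyl groups. That fraction shrinks in circulation, mostly while the infusion is still running, so even your first sample differs from the standards. Expect o-toluidine, which counts both kinds, to come out around 15–30% higher from then through hour four.

Put samples and standards through hot alkali, ethanol precipitation, acid hydrolysis and neutralization, then split each between the assays. Verify that the product is about 58% unsubstituted. To check that the assays agree, spike ice-cold blank plasma and process it straight away. Do not use your "time zero" bleed for that check or for rescaling.

You can estimate substitution as 1 − U/T, with U the unsubstituted glucose and T the total. At each dose, compare product with first bleed, then examine later changes separately. Catching the onset requires sampling during infusion.

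The size and timing are known only from limited pig work, so let your paired readings show what happens in your animals.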